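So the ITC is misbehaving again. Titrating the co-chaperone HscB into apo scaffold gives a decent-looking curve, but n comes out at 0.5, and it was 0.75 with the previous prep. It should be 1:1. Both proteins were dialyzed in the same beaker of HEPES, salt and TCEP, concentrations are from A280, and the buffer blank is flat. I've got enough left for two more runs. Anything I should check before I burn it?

My best bet is that you have less binding-competent scaffold in the cell than A280 suggests, especially as n changes between preps. I'd check these before running again, in order:

- Some scaffold may be oxidized or aggregated. Run analytical SEC and a nonreducing gel after iodoacetamide. If you see extra species, reduce with fresh TCEP, collect the monomer and use it that day.
- The concentration may be wrong. IscU-type scaffolds absorb weakly, so a little nucleic acid or scatter inflates A280 considerably. Scan both proteins from 240 to 500 nm, looking for A260/A280 above about 0.7 or a raised baseline, and cross-check by Bradford. Ion exchange should remove nucleic acid.
- The scaffold may carry variable amounts of zinc, which is colorless and changes its conformation. Check a denatured aliquot with PAR. If positive, treat with EDTA and dialyze both proteins again.

The quickest functional test is SEC of a small, concentrated aliquot with twofold excess HscB. Scaffold that won't shift even with more HscB suggests an inactive fraction, though weak complexes can dissociate on the column.

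Spend one run on cleaned, remeasured scaffold with the same HscB stock. If n stays low, save the last for fresh scaffold. Your existing Kd and enthalpy may still be usable, since they depend mainly on the syringe concentration being right.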